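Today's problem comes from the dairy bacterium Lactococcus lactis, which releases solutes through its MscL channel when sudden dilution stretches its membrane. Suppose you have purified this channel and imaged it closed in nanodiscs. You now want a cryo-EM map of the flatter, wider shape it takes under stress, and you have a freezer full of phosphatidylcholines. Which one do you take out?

Most people pick short DMPC, expecting a thin membrane to favor a flat protein. But bulk thickness can mislead in nanodiscs, where E. coli MscL stays closed in DMPC or DOPC and expands in long, saturated DSPC. So try DSPC first. Assemble at room temperature, far below its 55 °C melting point, and remove detergent at 4 °C. The effect is known for only that channel, so check yours before imaging. Spin-label a moving helix and use DEER spectroscopy to look for distances that shift relative to a DOPC control.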